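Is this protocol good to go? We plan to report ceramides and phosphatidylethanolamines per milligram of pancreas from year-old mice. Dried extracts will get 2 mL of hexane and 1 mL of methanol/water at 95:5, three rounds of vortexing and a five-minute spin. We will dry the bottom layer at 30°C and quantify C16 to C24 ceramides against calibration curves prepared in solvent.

Best answer: Your calculation treats the portion you collect as though it held everything. If some analyte slips into the portion you abandon, the total comes out short. Cell biologists meet this when they count migrated cells on a membrane and overlook those that crossed and dropped off.

Your top layer holds the dropped cells' equivalent, a substantial share of the ceramides. Solvent calibration cannot see that loss, so you would underreport them even while phosphatidylethanolamine looked fine.

Switch to 98:2 and measure the water carefully. Ceramide signal at 95:5 is less than half that in anhydrous methanol, whereas 98:2 keeps about three quarters. There is no clear chain-length trend, so don't count on C16 escaping. You will still shed most triglycerides and cholesteryl esters and keep your phospholipids and hexosylceramides. Put a deuterated ceramide in before extraction, then analyse both layers of a pooled sample to verify that it follows the natural ones.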